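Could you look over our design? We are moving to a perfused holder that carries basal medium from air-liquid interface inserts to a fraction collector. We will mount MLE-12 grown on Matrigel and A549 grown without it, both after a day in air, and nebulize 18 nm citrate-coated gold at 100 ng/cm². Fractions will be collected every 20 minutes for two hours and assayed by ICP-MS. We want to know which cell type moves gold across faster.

Measure the liquid on top of each culture before dosing. Pipette it from about ten spare inserts per line; each µL/cm² represents 10 µm. Expect about 70 µm on MLE-12 and under 10 µm on A549, a difference that basal perfusion cannot be assumed to remove. Equal doses then start more dilute and farther from MLE-12 cells, probably explaining that line's lower two-hour passage, though slower uptake would look identical. If depths differ, run A549 with and without a top-up to the MLE-12 depth. If that creates no lag, investigate the cultures themselves. Otherwise, check whether matching depths closes the gap before ranking the cells.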